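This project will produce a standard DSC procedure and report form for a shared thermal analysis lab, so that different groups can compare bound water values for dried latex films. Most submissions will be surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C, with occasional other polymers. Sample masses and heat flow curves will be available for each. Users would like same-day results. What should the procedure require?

A same-day result from film wetted in the pan would wrongly suggest that these acrylics cannot hold freezing bound water. It would also put total bound water roughly 15–50% below week-soaked values, because uptake takes days.

The procedure will therefore require about a week's immersion in excess water before the instrument booking. Thermal cycling will not be accepted as a substitute. Total water will be the loading mass less the initial dry mass. Scans will span −60 to 60 °C at 5 °C/min, with free water read near −20 °C and freezing bound water near −45 °C on cooling. Total bound water will be total water less free water.

Companion pieces will be weighed daily, and films still gaining will not be described as equilibrated. Since the effect's extent in other polymers is unsettled, these will also get a matched, freshly wetted run with similar total water and the same program. A reduced or absent cold peak there will show that preparation matters.

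Soak time will be a mandatory field on every report.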